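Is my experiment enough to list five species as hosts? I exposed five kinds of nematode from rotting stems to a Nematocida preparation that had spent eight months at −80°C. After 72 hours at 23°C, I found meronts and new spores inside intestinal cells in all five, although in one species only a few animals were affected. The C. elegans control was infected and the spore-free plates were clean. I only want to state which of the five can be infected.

Parasites developing inside an animal show that it can be infected, whatever the history of the inoculum. You can list all five.

Storage becomes a concern when a species shows no infection. A preparation held at −80°C may lose its ability to infect a marginal host while continuing to infect C. elegans. The evidence for that is limited, but it justifies retesting negatives with spores purified the same day and never frozen.

You have no negatives to retest. Every species contained meronts and new spores within its cells, so you were seeing parasite growth and not just swallowed inoculum. Your clean spore-free plates also argue against an infection already present in the cultures. Weakened spores could have hidden a host, but they could not have created one.

Write up the experiment as it stands, giving the strains, dose, temperature, scoring time, storage history, and infected and total counts. The species with only a few infected animals belongs on the list too, with its fraction reported as applying to this preparation.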